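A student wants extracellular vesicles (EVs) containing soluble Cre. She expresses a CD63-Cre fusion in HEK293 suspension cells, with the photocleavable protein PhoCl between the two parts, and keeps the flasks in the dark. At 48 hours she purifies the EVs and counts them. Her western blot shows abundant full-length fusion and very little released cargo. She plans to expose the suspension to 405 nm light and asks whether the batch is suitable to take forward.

Question 1. Does the scarcity of released cargo mean she should start again?

No. It would be grounds for a new batch with a self-cleaving NS3 TimeSTAMP or DnaB linker, whose cleaved fraction appears fixed once EVs are isolated. In particular, TimeSTAMP vesicles made in asunaprevir stay nearly all uncleaved after washing and warming, so that drug is best omitted during production. Her linker is PhoCl, whose backbone breaks when it absorbs violet light. Light passes through the vesicle membrane, and no protease has to recover from inhibition. Intact fusion is exactly what she should see before exposure, so she can load first and cleave afterward as planned.

Question 2. How should she carry out the release?

She should first divide a little of the prep into aliquots with equal particle counts, keeping one dark. She then illuminates the others at 405 nm for increasing times, holding intensity and liquid depth constant and preventing the samples from heating. After allowing time for the fragments to separate, she blots every aliquot for Cre. For each lane she calculates cleaved/(cleaved + fusion) from unsaturated bands. She chooses the shortest exposure at which cleaved Cre per particle levels off, then treats the rest of the batch in the same geometry. The best time depends on her light source, so she needs to measure it herself.

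Question 3. What should she confirm before using the vesicles?

She should repeat the particle count and size measurement to look for damage. Next she should digest samples with protease, with and without detergent, expecting enclosed Cre to survive only while the membrane is intact. Finally, she should apply illuminated and dark EVs to reporter cells alongside a known active Cre preparation. A denaturing blot establishes that the linker was cut, but it cannot show that Cre escapes endosomes and reaches the nucleus.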